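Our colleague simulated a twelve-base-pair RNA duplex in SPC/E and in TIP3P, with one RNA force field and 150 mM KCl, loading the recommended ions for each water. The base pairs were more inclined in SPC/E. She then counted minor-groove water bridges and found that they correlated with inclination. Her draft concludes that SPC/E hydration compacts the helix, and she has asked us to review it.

The draft's conclusion does not yet follow, because loading the recommended ions changed the potassium along with the water. The K⁺ paired with SPC/E tends to bind more in the major groove and at phosphates, and it is the likely main cause. Equal KCl concentrations do not ensure equal binding, and water bridges could correlate with inclination under either explanation.

She should add SPC/E with the TIP3P ions and TIP3P with the SPC/E ions as diagnostic controls, keeping box size and ion numbers fixed. Inclination should be averaged over the central eight pairs, with replicates to establish the noise.

In each water, she should subtract the inclination with TIP3P ions from that with SPC/E ions. The mean of those two differences is the ion effect, and the remainder of her original gap is the water effect. She should also count K⁺ touching the RNA, out to the first minimum of the distance distribution, near 3.5 Å. If both counts and inclination follow the ion set, the draft should credit the ions for that share.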